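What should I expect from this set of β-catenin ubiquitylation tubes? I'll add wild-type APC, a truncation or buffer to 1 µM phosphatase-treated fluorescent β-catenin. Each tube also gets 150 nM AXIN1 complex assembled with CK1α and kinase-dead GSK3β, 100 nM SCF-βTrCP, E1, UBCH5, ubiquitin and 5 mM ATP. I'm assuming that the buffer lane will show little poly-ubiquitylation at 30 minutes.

Best answer: With that much core machinery, it's sensible to ask whether leaving out a helper will really give a low signal. A vigorous basal reaction can approach the maximum by itself. Ordinarily, 150 nM AXIN1-kinase complex drives so much ubiquitylation without APC that the buffer lane is strong and variants are hard to distinguish.

That requires working GSK3β, however, and yours is kinase-dead. βTrCP recognizes phosphates that GSK3β puts on β-catenin. Your substrate starts dephosphorylated, and CK1α supplies only the priming phosphate, so there is no vigorous basal reaction here.

Your assumption is right, and both APC lanes should stay at background too, since APC cannot replace the missing catalysis. Run the set as planned and read the β-catenin channel, scoring only material above the mono- and di-ubiquitylated bands.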